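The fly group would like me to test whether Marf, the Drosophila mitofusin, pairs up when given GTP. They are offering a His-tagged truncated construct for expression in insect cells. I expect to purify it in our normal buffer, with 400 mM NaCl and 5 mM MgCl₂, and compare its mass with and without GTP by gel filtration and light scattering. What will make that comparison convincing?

Everything rests on my control really lacking nucleotide, and simply adding none does not guarantee that. In this buffer, truncated human MFN2 from E. coli hangs on to the host's GTP or GDP and is mostly paired already, which hides its response to GTP. With a different species and host, Marf could go either way.

So I will take two samples from a normal preparation. One goes untreated through the light-scattering run. The other, of known protein content, gets denatured for HPLC at 254 nm beside GDP and GTP standards. Even a clean monomer peak would not excuse skipping that second sample, since monomers can hold GDP.

Should I find nucleotide, my first attempt will be the procedure that empties human MFN2, perhaps by loosening both nucleotide binding and the dimer. That means lysis and nickel chromatography in 1 M NaCl at pH 7.5, a night of dialysis in 800 mM NaCl, and no magnesium before gel filtration, followed by retesting. I am booking the HPLC ahead of the GTP experiment.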